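A trace of the preservative thimerosal can distort a vaccine potency test. It rides with the sample onto the detection plate and weakens the signal, possibly by damaging the test's proteins. Since weak signal means more antigen in this format, the vaccine can look too potent. An incidental ingredient has altered the reaction, and the ingredient of interest gets the credit.

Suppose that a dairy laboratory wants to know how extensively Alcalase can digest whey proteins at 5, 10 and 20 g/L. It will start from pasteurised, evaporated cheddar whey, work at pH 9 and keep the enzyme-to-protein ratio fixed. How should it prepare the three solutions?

Evaporated whey also carries incidental ingredients, including minerals and lactose, straight into the reaction. If any of them suppress it, the proteins will seem less digestible than they are. Vaccine testers cope by putting the same preservative in their reference, but matching backgrounds here would merely handicap every run equally.

Whey's behaviour has to be checked, but citrated bovine plasma gives grounds for suspicion. Its dialysable components lower measured hydrolysis by about a third even at 5 g/L, so the weakest solution is no safe baseline.

The laboratory should dialyse some whey cold until the surrounding water stays close to fresh distilled water in conductivity, using a 3.5 kDa membrane to retain the smaller proteins. It should then remeasure protein, prepare the series from that figure, and run untreated whey beside it at 5 and 20 g/L.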